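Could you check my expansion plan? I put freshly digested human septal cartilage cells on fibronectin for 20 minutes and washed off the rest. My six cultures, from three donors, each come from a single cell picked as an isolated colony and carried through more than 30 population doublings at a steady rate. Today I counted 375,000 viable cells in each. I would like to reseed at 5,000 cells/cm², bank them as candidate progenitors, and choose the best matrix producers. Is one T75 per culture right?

Yes, your plan is sound. Trouble with septal preparations arises when everything that sticks is treated as a rare progenitor population. About half of a fresh digest can attach, which overwhelms the expected flask space and gives a bulk culture much like unsorted cells. Your cultures each began as one cell and have shown sustained proliferation, so you have separate grounds for calling them candidate progenitors. Proceed as you would with any clonal lines.

1. Size the vessels from today's counts. Dividing 375,000 cells by 5,000 cells/cm² gives 75 cm², so use one T75 per clone and six altogether. No attachment factor enters this calculation.

2. Keep the clones separate, with the same medium and feeding schedule. Passage them at similar confluence so that handling does not distort your ranking.

3. Continue the growth records. Doublings per passage equal log₂ of cells harvested divided by cells seeded. Add these to each running total, and note any line that starts to slow.

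4. Freeze vials at the next harvest. Label them with donor, clone and cumulative doublings, test for mycoplasma, and thaw one vial to confirm recovery.

5. Put equal cell numbers from each clone into replicate alginate cultures for 21 days, at comparable doubling levels. Measure glycosaminoglycan relative to DNA, stain the matrix, and assay collagens I and II. Add bone and fat differentiation if you intend to describe the lines as multipotent.

6. Rank the clones by matrix production, and repeat the assay on the leaders from thawed stock. Report results by donor, since clones from one person are not independent donors.

Results with fibronectin-selected cells differ among laboratories, so let your own repeat assay confirm the choice. If you later want to claim that a clone outperforms ordinary septal cells, include unsorted cells from the same donor. For now, go ahead and seed the six flasks.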